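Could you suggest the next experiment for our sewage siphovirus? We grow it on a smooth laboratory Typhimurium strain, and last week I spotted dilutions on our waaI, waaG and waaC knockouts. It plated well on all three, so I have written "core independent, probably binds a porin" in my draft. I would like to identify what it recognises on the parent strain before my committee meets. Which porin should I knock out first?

Hold that sentence, because your whole panel could stay sensitive even if infecting the parent strictly requires a core sugar. All three knockouts have lost O-antigen too, possibly exposing a porin as a second way in. How often this happens is unknown, so test it. Delete waaB to remove just the side-branch galactose, and check by silver staining that O-antigen remains normal. If plaques vanish and return with complementation, the parent's route needs that sugar. Also compare free phage after incubation with and without cells for every strain, however well it plaques, to reveal impaired binding.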